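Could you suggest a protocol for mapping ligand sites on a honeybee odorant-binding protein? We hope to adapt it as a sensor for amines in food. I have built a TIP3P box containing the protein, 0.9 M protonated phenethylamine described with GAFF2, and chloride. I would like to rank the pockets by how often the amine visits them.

Aromatic probes near 1 M can stack despite carrying like charges, which depletes the free molecules your ranking depends on. Run a short pilot first. If stacks persist and the ring-centre radial distribution peaks strongly at 3.5–6 Å, fix an uncharged dummy at each ring's centre. Give dummy pairs a Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol, zeroing their interactions with everything else. These values come from isoindoline alone, so confirm that your peak disappears and the curve plateaus near one. Count visits only after mixing.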